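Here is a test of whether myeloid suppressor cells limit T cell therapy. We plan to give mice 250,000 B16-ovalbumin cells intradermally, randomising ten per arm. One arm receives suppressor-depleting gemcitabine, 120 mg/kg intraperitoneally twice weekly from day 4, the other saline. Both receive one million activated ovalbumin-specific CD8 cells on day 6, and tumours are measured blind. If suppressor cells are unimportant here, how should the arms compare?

Equal tumour growth would be expected only if gemcitabine did nothing relevant except remove suppressor cells. It is a nucleoside analogue that kills cells copying their DNA, so the other dividing cells in the mouse need following too.

A transferred CD8 cell arrives on day 6, already activated. The day 4 dose has cleared, and any depletion of host lymphocytes may even help it expand. It meets ovalbumin and keeps dividing rapidly. Then, on day 7 or 8, the next dose arrives. The cell takes up the drug, phosphorylates it and retains the active metabolites for hours after plasma levels fall. If it replicates DNA during that time, it stalls and may die. Survivors face the same treatment every three or four days. At 120 mg/kg, substantial loss of cycling T cells is likely, so the arms receive the same cell dose but do not keep the same therapy.

A melanoma cell meets the drug from day 4, while the tumour is small and growing quickly. This dose is in the range used for antitumour chemotherapy in mice, so direct growth delay is also likely, even if B16 is not eradicated. That effect could be as large as the benefit sought from suppressor depletion, and it opposes the loss of T cells.

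The arms therefore need not match even if suppressor cells are irrelevant. Gemcitabine will probably slow early growth while blunting the transferred response, and the final balance cannot be predicted without a test. Smaller tumours would not implicate suppressor cells, and equal or larger ones would not clear them. Add gemcitabine-only and untreated arms, count transferred cells and suppressor cells in the tumour, and consider a single dose before transfer to spare the T cells. Attribution then needs an independent depletion method or suppressor-cell add-back.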